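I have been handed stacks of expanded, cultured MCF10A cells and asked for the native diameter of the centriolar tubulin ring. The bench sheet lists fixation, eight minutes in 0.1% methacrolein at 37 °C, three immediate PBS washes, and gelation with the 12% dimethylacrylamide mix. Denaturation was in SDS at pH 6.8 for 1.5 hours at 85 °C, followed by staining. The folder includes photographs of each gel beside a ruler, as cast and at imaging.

My instinct is to divide by the gel factor, which assumes that the centrioles grew as much as the gel did. When does that fail? With methacrolein, it fails when anchoring runs much beyond ten minutes. Rings lose about 15% by 20 minutes, and hours of treatment leave them around fivefold expanded in an eightfold gel. Very brief treatment also leaves them small.

These cells had eight minutes, as a separate step, and were washed immediately. That is inside the 7–10 minute window, and the gel mix and denaturation suit centrioles too. I have no reason to request new samples or apply a correction, so I will do the ordinary conversion.

1. I will get each gel's factor from the photographs, dividing its width at imaging by its width as cast. The imaging photograph is the right one because gels change size during staining and re-expansion.
2. I will confirm the pixel size in the image files and make sure that nobody has already rescaled them.
3. I will select about 20 end-on centrioles with continuous tubulin staining, leaving out tilted ones whose outlines would distort the measurement.
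4. I will draw intensity profiles through the centre of each ring, at a consistent position along the barrel, and record the distance between opposite peaks. Averaging two perpendicular profiles will give me one diameter per centriole.
5. I will calculate native diameter as expanded diameter divided by the factor of the gel that it came from.
6. I will compare the mean with an independent value for the same marker, as I would for any size measurement.
7. I will report the mean, standard deviation, numbers of centrioles and gels, and gel factors, together with the preparation conditions and my definition of diameter.

The folder has what I need, so I will start with the photographs.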